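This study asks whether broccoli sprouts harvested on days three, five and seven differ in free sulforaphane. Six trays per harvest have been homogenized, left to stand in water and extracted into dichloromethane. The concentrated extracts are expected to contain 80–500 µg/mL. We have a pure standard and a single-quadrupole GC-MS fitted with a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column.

Sulforaphane will be eluted entirely at 150 °C, because an uninterrupted ramp can decompose it to 3-butenyl isothiocyanate (3-BITC) inside the column, however cool the inlet.

With helium at 1.5 mL/min, the oven will start at 60 °C (1 minute), rise at 10 °C/min to 150 °C (14 minutes, longer if elution is incomplete), and finish at 20 °C/min to 280 °C (10 minutes). We will use a 225 °C inlet, split 20:1, and a 280 °C transfer line, since these brief exposures do little damage.

Before any samples, we will inspect m/z 113 throughout a full scan of the standard. A broad 3-BITC hump preceding sulforaphane will prompt cooler elution, while a sharp early peak will prompt a higher split. Only a hump-free run will be tested against our limit: 100 × area(3-BITC) / [area(3-BITC) + area(sulforaphane)] must be below 1%. Evidence for column loss is only qualitative, so this check is required on our instrument.

Concentrations will be calibrated against 2,6-dimethylphenyl isothiocyanate as internal standard and compared by one-way ANOVA, with trays as replicates.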